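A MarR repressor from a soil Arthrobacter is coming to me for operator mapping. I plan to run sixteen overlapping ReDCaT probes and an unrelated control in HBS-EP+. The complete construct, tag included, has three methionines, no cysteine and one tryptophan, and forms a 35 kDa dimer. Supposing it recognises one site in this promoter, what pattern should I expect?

I will be detecting binding by weight, so anything that ties proteins together could swell the responses and blur the differences among probes. A MarR repressor can give strong signals on every tile when oxidized, probably because disulfides connect their dimers, and a single cysteine per monomer is reason to include 1 mM DTT.

That route requires a cysteine somewhere in the chain. Mine has none, even in the tag, and methionine can't form disulfides. There is nothing for DTT to protect.

I will run ordinary HBS-EP+ with protein at 10, 100 and 1,000 nM. I expect the probe containing the site, and any overlapping neighbour that also contains it, to rise above the control as the concentration increases. Then I will truncate and align the positives to find the boundaries.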